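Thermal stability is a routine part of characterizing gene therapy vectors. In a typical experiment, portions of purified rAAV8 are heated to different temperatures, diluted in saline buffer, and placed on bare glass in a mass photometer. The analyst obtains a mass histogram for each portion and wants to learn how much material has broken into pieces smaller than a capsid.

Keep the negative-mass events and calculate U = unbinding/(binding + unbinding) from mirrored capsid windows at every temperature. If broad counts between −2 and 2 MDa follow U on both sides of zero, they probably reflect fleeting capsid contacts with the glass. A buffer blank lacks those contacts. An unheated control also fails as a baseline, because heating makes capsids containing VP1 and VP2 stick, suppressing the background. Leave broad counts unassigned unless sedimentation velocity establishes whether smaller species exist, and check genome-sized peaks with nuclease.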